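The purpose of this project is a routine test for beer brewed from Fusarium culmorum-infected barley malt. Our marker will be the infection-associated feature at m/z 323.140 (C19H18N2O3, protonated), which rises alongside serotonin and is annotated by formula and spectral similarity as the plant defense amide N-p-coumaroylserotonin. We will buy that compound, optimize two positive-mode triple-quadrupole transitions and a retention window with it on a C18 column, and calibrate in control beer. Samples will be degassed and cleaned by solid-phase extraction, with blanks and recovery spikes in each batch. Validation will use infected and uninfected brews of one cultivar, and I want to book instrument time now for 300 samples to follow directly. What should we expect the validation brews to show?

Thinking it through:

Protonated C19H18N2O3 has a calculated m/z of 323.139, so the formula fits. Serotonin rising alongside it makes the annotation plausible, but infection stimulates tryptophan and phenylpropanoid metabolism broadly, and many related products would rise together.

Losses during extraction and ion suppression by beer could distort the concentration. However, recovery spikes and calibration in control beer address both, and blanks cover carryover. Using one cultivar limits how far the result generalizes, but should not spoil the comparison between these brews.

Identity is less well protected. The same formula fits N-caffeoyltryptamine, coumaroyl amides of other oxygenated tryptamines, and both cis and trans coumaroylserotonin. Several of these could give the coumaroyl fragment at m/z 147 and similar indole fragments, so spectral similarity does not settle the structure. Isomers can nevertheless separate on C18, and nothing described shows that the purchased compound elutes with the feature.

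That gap carries through the whole method. The transitions, retention window, calibration and spikes all derive from the purchased compound. If the marker is a different isomer, every quality check could pass while the real peak elutes outside the window or responds poorly to the chosen transitions. Infected beer would then read as blank, or show only a little true coumaroylserotonin that need not track infection. Validation would reveal this, but with 300 samples following directly there would be no time to identify the marker and rebuild the assay.

The validation brews should separate if the annotation is right, but there is a substantial risk of excellent recoveries with little or no difference between infected and uninfected beer. The present evidence cannot say confidently which will happen. Before booking, run the standard, an infected extract containing the feature and a mixture of the two on the original discovery method, looking for a single coeluting peak and matching fragment ratios. Commit the instrument time if they agree, and otherwise build the transitions and window around the feature itself.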